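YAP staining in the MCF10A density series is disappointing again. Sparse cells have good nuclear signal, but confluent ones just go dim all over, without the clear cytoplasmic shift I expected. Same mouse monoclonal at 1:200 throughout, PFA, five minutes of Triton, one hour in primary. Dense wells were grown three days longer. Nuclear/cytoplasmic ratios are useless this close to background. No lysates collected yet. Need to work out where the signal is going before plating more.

My best bet is that YAP is leaving the nucleus and some is then being degraded. LATS phosphorylation at high density promotes both cytoplasmic retention and turnover, and what remains is spread through a larger volume, so I shouldn't necessarily expect bright cytoplasm. Three extra days could add to this through medium depletion. Next most likely is poor antibody access in a tight monolayer, given the short Triton and primary steps. Dense cells are also taller, so I could be imaging the wrong plane. Less likely, my monoclonal could be missing the cytoplasmic pool. A total antibody can miss a phosphorylated form in fixed samples, possibly because a change in shape hides its epitope, though I don't know that this one does.

First I'll take confocal stacks of the existing samples at matched settings and look at gaps and edges. Bright edges alone won't settle it, since those cells are both more accessible and less contact inhibited. On spare fixed wells, or by restaining these, I'll compare the current protocol with 0.5% Triton for 15 minutes and overnight primary at 4°C, including a no-primary control and a rabbit antibody to an abundant intracellular protein. If that control is also dim in dense wells and both recover, it's access. If only YAP stays dim, I'll try a second antibody against a different region, such as rabbit D8H1X, to check for epitope masking. I'll also stain a separate well for phospho-Ser127. Cytoplasmic signal could be real even where my monoclonal shows nothing, so I'll check whether phosphatase treatment removes it.

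The deciding test is a blot. I'll use any live wells left, or plate just one sparse and dense pair, lyse directly in SDS buffer, and probe for total YAP and phospho-Ser127 against a total protein stain. Lower total YAP with a higher phosphorylated fraction would fit Hippo-driven turnover. Level YAP points to dilution, masking or loss during staining, in which case I'll use fresh 4% PFA for 15 minutes and fall back on fractionation if needed.

For the next series, I'll seed different densities on the same day, feed them identically and fix together at 48 hours, including intermediate densities to catch the shift before the signal fades. If ratios remain too noisy, I'll report background-subtracted nuclear intensity and the percentage of YAP-positive nuclei.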